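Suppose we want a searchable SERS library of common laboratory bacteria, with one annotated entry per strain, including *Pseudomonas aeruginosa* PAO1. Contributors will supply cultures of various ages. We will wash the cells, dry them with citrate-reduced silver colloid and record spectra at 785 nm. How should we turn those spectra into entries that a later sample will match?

Write a spectrum roughly as S = aN + bP + B, where N is the nucleobase pattern, P is pyocyanin and B is background. Washing does not guarantee b = 0. For PAO1, bP dominates at 6 hours and is insignificant at 3 and 24, despite blue-green broth at 24. Averaging across ages therefore blends unlike patterns, and density can shift them too.

It follows that entries need fixed conditions. Identify P with a pyocyanin standard, and B with blank colloid and the filtered last wash, washing more if that contains pigment. Compare those three ages on three days, then require the most consistent age and optical density 0.3 for entries and queries alike.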